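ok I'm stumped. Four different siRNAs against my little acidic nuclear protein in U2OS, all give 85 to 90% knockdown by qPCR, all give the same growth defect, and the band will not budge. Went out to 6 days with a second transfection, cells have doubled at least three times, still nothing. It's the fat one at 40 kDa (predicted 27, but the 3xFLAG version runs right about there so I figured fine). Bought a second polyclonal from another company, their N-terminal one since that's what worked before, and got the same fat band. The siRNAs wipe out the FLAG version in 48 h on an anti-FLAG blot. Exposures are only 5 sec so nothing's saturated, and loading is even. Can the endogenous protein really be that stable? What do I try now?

My bet is that the fat band isn't your protein. Three doublings would dilute even a perfectly stable protein to roughly a quarter or less at that knockdown, and you'd see that. The second antibody isn't much reassurance, because two N-terminal polyclonals can share a cross-reaction, or even be the same product relabelled. Compare their immunogens. Nor is matching the FLAG version: acidic proteins often run high, and the acidic 3xFLAG tag can slow them by more than its 3 kDa, so yours may sit well below 40.

Run empty-vector, untagged and FLAG transfections side by side, each with control and targeting siRNA, and probe with your polyclonal and anti-FLAG. Use a 12% gel and run it long. The untagged product shows where to look, since the tag's shift is hard to predict. Take exposures of several minutes too, as five seconds may be showing you only an abundant impostor. Look for a faint endogenous band that runs level with the untagged protein and fades with all four siRNAs. Being lower doesn't by itself make a band real.

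If the polyclonal sees the expressed protein, the real band is probably weak or hidden, and a nuclear extract or a line richer in the mRNA may uncover it. If it misses even the untagged version, and that construct is expressing, drop that antibody. Either way, buy one against a different region next, such as the C terminus, ideally knockout validated, and check its immunogen against any paralogues. The same band should fade with that antibody too.

An isoform escaping both the siRNAs and your qPCR is less likely, but check which exons they hit. Failing all that, use targeted mass spectrometry or tag the endogenous gene. Your growth phenotype still looks convincing, and an siRNA-resistant rescue would clinch it.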